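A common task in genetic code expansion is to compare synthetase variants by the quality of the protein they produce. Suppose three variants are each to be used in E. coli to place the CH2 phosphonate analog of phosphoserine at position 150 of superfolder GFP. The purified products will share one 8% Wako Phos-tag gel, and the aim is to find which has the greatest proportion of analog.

The appropriate stopping point arrives before the gel looks fully resolved. GFP bearing the analog at this position is retarded much more than its phosphoserine counterpart, and forms a distinct high band while the phosphoserine and serine proteins still travel together. An analyst who reasons from the phosphonate's higher second pKa would expect an intermediate band, spend hours trying to resolve it, and risk dismissing the real product near the top as an artifact.

Flank the three products with serine, phosphoserine and analog standards expressed in E. coli. The manufacturer's setting of 25 mA for 100–120 minutes is the starting point, but the standards determine when the run is sufficient. Two levels should be visible, with the analog above and the other forms together below.

In each sample lane, integrate the band at the analog level and the band beneath it. Incorporation equals upper / (upper + lower), so an upper band three times as intense as the lower means 75%. Establish the residue's identity by tandem mass spectrometry, and choose the variant with the highest fraction.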